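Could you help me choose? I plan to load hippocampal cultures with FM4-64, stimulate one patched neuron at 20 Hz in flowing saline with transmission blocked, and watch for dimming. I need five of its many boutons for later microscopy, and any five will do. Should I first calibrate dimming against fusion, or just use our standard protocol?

You are reading an event from the departure of a label, and labels can remain after the event is over. FM4-64 can cling to fused membrane and be taken back inside despite perfusion, so that release appears slower than it is.

That may well happen in your dish. To mislead you, though, it would have to affect your answer, and you only want a few responding boutons. Retention could hide a responder, which costs you nothing, but it cannot make a silent bouton dim in time with your stimulus. Use the standard protocol.

Should you later want rates, the dye must escape before retrieval. Laboratories disagree about how much stays, so for that job keep about 1 mM Captisol flowing during trains and check that faster-dissociating FM2-10 destains no faster. For picking five boutons, add nothing.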